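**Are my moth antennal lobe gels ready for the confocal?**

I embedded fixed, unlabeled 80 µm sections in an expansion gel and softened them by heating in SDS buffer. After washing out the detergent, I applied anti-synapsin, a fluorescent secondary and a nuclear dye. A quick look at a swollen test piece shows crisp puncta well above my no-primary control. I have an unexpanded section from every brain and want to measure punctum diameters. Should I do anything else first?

**Best answer:** Yes, they are ready, and you can expand and image them as planned.

You may see advice to run both antibody incubations a second time. That applies to tissue labeled before embedding and then digested with proteinase K. Gelation and digestion strip away part of the original fluorescence, swelling dilutes what remains, and fresh antibodies applied after digestion can substantially brighten the result.

Your sections were unlabeled when they entered the gel. The antibodies arrived after polymerization and softening, so neither treatment could have damaged them. Swelling still dilutes your label, but the test piece shows that you have enough. Another round would take days without addressing any problem.

Change the water until the gels stop growing, then collect stacks without saturating the detector. Confirm that labeling reaches the depths you plan to analyze. For each brain, measure ten nuclei of the same cell type in both the gel and the unexpanded section. The ratio of expanded to unexpanded mean diameter is your expansion factor. Divide the punctum diameters by it.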